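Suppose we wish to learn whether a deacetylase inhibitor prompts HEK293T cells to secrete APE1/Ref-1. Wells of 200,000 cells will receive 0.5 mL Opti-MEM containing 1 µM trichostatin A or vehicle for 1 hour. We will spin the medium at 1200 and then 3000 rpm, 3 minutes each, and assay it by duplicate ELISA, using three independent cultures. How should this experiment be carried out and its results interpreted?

I picture myself as a loosely attached HEK293T cell. First my medium disappears and Opti-MEM arrives. A hard jet could tear me off, but gentle addition of warm medium leaves me intact, and my vehicle-treated neighbours experience the same change. Within minutes, trichostatin A inhibits my deacetylases, and acetylated proteins accumulate over the hour.

Could I die and spill my APE1/Ref-1? I contain plenty, so even a percent or so of extra lysis might register. However, killing by trichostatin A generally requires altered transcription and then apoptosis, taking many hours. At sixty minutes I should be hyperacetylated with my membrane intact, making drug-induced leakage unlikely.

If I float off during collection, the first gentle spin pellets me. Provided the supernatant moves to a fresh tube, I am gone before the second spin clears debris. Handling should therefore add only a modest background shared by both groups.

Back at the bench, I would run the experiment as planned, matching DMSO, collecting promptly and keeping the cleared medium cold. I would prepare standards in Opti-MEM, average the duplicates and compare treatment with vehicle within each of the three cultures. LDH in the same medium, relative to fully lysed cells, provides a simple confirmation of integrity. I would read a consistent APE1/Ref-1 increase with unchanged LDH as stimulated secretion, with the route still undetermined. No increase would mean no detectable response at this dose and time.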